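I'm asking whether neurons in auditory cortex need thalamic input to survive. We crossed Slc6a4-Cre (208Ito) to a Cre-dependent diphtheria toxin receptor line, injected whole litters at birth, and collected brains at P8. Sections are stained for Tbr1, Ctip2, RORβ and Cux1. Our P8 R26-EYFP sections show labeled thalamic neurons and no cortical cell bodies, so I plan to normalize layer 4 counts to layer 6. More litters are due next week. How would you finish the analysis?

The usual approach is to clear a population using the endpoint reporter, but fluorescence can fade despite permanent recombination, and little receptor is needed to kill. This driver faintly labels layer 6 at birth. Expect to lose roughly half of that layer in somatosensory cortex, probably directly. Similar loss in your region could hide a layer 4 deficit in your ratio.

First, map EYFP at P0, including auditory cortex and raphe, and treat anything faintly labeled as a possible target.

Next, stain for dying cells and microglia daily through P8. Deep-layer death can peak five or six days after dosing and then vanish. These estimates rest on few animals, so check them in your material.

Count every layer in fixed-width strips and report 100 × ablated count / control count, using toxin-treated Cre-negative littermates. Use layers 2/3 and 5 as specificity controls if they are unlabeled at P0.

Finally, electroporate the receptor at E11.5 into thalamus or, separately, cortex, and dose at birth. Credit the thalamus if its ablation reproduces the deficit and layer 6 ablation does not.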